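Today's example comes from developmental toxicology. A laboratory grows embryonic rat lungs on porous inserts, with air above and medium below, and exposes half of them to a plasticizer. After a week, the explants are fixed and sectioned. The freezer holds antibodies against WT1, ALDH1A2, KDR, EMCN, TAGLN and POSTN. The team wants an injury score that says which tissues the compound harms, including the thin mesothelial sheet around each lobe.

Most of us would award injury points for each departure from the embryo's staining pattern, and in doing so we would blame the compound for whatever culture does. In mouse lungs grown this way, WT1 and ALDH1A2 can fail to outline the surface even without treatment. KDR is unreliable too, although EMCN still reveals the endothelium. Notice what that tells you: a marker can fail while its cells remain. TAGLN and POSTN tend to keep their familiar patterns.

Does the rat behave likewise? The mouse evidence is slim and cannot settle that, so you check. Before writing the score, stain several independent untreated explants at the full culture age. Include uncultured fetal rat lung in that run to show that the antibodies work. Retain only markers that consistently label the right structures in the explants.

If no dependable outline appears, write "mesothelium not assessable," calculate no coverage, and give no injury points for it, even on the air side. Finally, slip coded controls to your scorer. If they come back as injured, your score needs repair.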